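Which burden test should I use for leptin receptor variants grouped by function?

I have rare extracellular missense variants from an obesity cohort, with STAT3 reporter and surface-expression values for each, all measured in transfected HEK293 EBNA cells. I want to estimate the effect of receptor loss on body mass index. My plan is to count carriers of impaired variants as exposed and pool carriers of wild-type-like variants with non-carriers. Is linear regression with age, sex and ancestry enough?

Regression is reasonable for unrelated participants, but fix the labels first. Your cells are a protein-production line, which can make a damaged receptor appear normal on both readouts, perhaps by helping it fold. You could be putting affected carriers in the reference group, losing power and estimating the effect from only some kinds of defect.

Have every wild-type-like variant reassayed in a hypothalamic neuronal line and an unrelated non-production line, with the same constructs, reporter and timing, plus surface staining. Within each, calculate (variant − empty vector)/(wild type − empty vector) from transfection-corrected readings, and set cutoffs using benign and pathogenic controls. Include a mild folding mutant if possible, and reject normal calls from any host that passes it. Binding-defective controls cannot detect this problem.

Code variants as normal when both hosts pass them and impaired when both fail them. Keep discordant or unretested variants in a separate category.

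Support for this masking is still slim, so count how many labels change and report your estimate under both groupings.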